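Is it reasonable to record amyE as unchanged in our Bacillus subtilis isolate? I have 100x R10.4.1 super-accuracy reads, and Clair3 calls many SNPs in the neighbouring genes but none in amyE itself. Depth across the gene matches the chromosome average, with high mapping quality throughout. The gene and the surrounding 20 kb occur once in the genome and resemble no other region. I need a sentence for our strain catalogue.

Yes, that is reasonable. An absence of calls becomes doubtful when a gene lies in a long, variant-dense repeat, because reads from another copy can dilute a true allele without disturbing depth. Your region occurs only once and has no similar sequence elsewhere, so there is no second copy to contribute such reads. Clair3 usually handles dense SNPs well in unique sequence, and your coverage and mapping quality are good. You can write, "The amyE sequence matches the reference, with no variants detected at approximately 100x nanopore coverage."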